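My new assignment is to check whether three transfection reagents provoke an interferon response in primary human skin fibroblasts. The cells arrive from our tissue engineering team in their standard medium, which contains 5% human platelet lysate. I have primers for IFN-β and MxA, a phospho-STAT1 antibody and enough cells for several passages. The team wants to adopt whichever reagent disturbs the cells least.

Ordinarily I would compare each reagent with untreated wells, but lysate may already stimulate those wells, making an irritating reagent look harmless. Evidence for this comes from glioblastoma cells, so I must check fibroblasts myself.

I will grow parallel cultures in lysate and 10% fetal bovine serum for two or three passages, then compare untreated phospho-STAT1, IFN-β and MxA, normalising everything to the serum culture. If lysate raises them, I will test the reagents in serum once that baseline is low, stable and responsive to interferon. Simply diluting the lysate would not guarantee resting cells.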